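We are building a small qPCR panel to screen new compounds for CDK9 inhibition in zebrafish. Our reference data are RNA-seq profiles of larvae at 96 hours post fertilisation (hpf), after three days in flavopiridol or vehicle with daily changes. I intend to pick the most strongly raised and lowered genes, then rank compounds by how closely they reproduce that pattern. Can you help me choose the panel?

First establish whether your reference pattern represents low CDK9 activity. Daily changes do not ensure this. In larvae kept in flavopiridol, phosphorylation of RNA polymerase II at Ser2 can dip and then return to normal by 96 hpf, while Cdk9 protein builds up and gata4 moves from decreased to increased. A panel chosen at that age could reward adaptation and give a good inhibitor a poor score.

1. Rebuild the reference with early samples, as this will affect your ranking most. Collect treated and vehicle siblings about three hours after dosing and at 48, 72 and 96 hpf, keeping both RNA and protein.
2. Blot every collection for phospho-Ser2, Cdk9 and a loading control. Add total polymerase II if you have a working antibody, since otherwise less polymerase looks like less phosphorylation.
3. Divide the normalised treated phospho-Ser2 signal by the vehicle signal at the same age. A drift back towards one points to adaptation. An increase in Cdk9 supports that reading, but it does not occur in every system.
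4. Choose the genes, and their expected directions, from the earliest RNA for which the ratio is convincingly below one. Flag genes that later reverse, even if the ratio stays down. In human cancer cells exposed to other CDK inhibitors, MCL1 mRNA can fall and come back within a day while Ser2 phosphorylation is still suppressed.
5. Test the chosen genes with a genetic reduction of Cdk9, because flavopiridol also inhibits other kinases. Measure the protein, as a large loss of mRNA can leave most of it in place.
6. Screen at the early time you have validated, and confirm hits by phospho-Ser2 blot.

The recovery timing rests on limited whole-larva evidence, so let your own time course set the schedule. For now, label the existing profiles as a possibly compensatory response to prolonged exposure, during which kinase activity may have returned.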